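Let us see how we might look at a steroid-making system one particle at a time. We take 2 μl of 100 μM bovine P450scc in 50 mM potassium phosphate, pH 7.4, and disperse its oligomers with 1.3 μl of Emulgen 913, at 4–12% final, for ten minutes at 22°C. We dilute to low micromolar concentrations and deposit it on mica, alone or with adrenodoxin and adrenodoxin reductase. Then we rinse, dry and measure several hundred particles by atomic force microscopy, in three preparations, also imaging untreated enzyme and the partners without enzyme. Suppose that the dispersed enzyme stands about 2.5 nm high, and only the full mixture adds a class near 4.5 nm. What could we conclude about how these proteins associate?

We should first follow the detergent. Our enzyme is about 60 μM after treatment, so dilution to a few micromolar leaves roughly 0.1–1% Emulgen, still enough for micelles. Could its residue make the tall particles? The dispersed enzyme alone carries that detergent through the same rinsing and drying and lacks them, so this is unlikely.

Could the enzyme simply reaggregate, or land on a partner by chance? At matched dilution, spontaneous reaggregation should also appear with enzyme alone, and chance overlaps should be rare on a surface sparse enough for counting. Partner-induced oligomers remain possible, but binding between these known redox partners is the simpler explanation.

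How much does height tell us about composition? Dried proteins flatten, so 2.5 nm is reasonable for a monomer. An extra 2 nm is a lot for little adrenodoxin alone, which suggests that the reductase contributes, although height cannot count subunits.

We can conclude that dispersed P450scc most likely forms complexes with its partners, and that the 4.5 nm class is consistent with an assembly of all three. Showing that both partners are required would take the two enzyme-plus-one-partner mixtures. These dried particles do not establish solution affinity or whether a ternary complex carries out electron transfer.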